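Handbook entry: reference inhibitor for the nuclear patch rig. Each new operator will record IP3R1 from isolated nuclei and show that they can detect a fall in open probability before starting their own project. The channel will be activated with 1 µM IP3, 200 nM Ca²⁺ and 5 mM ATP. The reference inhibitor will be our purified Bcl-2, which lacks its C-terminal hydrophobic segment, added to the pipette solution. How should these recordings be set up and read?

1. Check that the tube contains Bcl-2. Anchor deletion is a problem for its relative Bcl-xL, which stays folded without its tail but no longer inhibits IP3R1 at 1 µM. Purified anchorless Bcl-2 does inhibit in this very assay, so its use here rests on its own behavior.

2. Make up the activating solution as planned. IP3 at 1 µM is submaximal, which matters because a strong stimulus can hide inhibition.

3. Record vehicle patches containing the same volume of storage buffer as the protein patches. This keeps a buffer effect from being credited to Bcl-2.

4. Record with Bcl-2 in the pipette, alternating with vehicle on the same nuclear preparation. Activity varies between patches and preparations, so a single pair of traces is not enough.

5. Calculate open probability for each patch, allowing for the number of active channels, and compare the groups. Read a reproducible fall with Bcl-2 as inhibition.

There is no need to prepare full-length protein for this exercise. Use the existing stock as the reference inhibitor.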